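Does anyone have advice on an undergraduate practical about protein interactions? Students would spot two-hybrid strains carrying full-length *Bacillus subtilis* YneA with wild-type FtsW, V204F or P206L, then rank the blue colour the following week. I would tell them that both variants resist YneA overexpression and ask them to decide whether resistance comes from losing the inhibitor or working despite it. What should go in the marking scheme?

As designed, the practical will lead careful students to the wrong answer. All three combinations give similarly weak colour, suggesting that the variants work despite bound inhibitor. In fact, both substitutions weaken association with YneA's transmembrane segment, and YneA needs that association to reach the septum and block division.

I would change the exercise as follows.

1. Add a construct containing only YneA's transmembrane segment. This is the essential change, since it makes the reduced interaction visible. Explain that it is chosen for being sufficient to localize, albeit faintly, and that its inability to block division does not matter.

2. Have each group spot both YneA constructs against all three FtsW versions. Include negative controls pairing each fusion with the empty partner vector, and keep medium and incubation the same throughout.

3. Provide *B. subtilis* strains with each allele at the native locus, fluorescent YneA and an independent division marker. Overexpress YneA identically in all three and have students image them, or prepare images yourself. They should find septal YneA in wild type and diffuse YneA despite intact rings in the variants.

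4. Supply a blot of those cultures so they can check that the fusion is intact and similarly abundant. An advanced class could confirm the segment result by co-immunoprecipitation or split GFP.

5. Ask for a mechanism only after they have compared the plates with the images.

Keep the question about overexpression. Substituting mitomycin C for the inducer would change the exercise, as P206L shows no evident resistance under that treatment.

If students suggest that the rest of YneA masks the difference in the full-length assay, credit that as a hypothesis, provided they present it as one. Award full marks for concluding that recruitment is impaired, citing the segment assay and microscopy, and explaining that unchanged full-length colour did not demonstrate unchanged binding.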